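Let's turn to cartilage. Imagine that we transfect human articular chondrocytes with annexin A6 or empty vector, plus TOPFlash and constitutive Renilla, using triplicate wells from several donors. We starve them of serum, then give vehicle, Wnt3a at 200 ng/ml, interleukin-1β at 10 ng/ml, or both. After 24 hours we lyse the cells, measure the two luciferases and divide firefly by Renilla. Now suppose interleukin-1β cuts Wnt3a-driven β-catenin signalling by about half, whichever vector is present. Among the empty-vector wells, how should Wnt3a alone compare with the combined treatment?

I picture a chondrocyte that has taken up the plasmids and then lost its serum. It becomes quiescent, but chondrocytes tolerate that well, and it remains able to respond. When Wnt3a arrives, β-catenin accumulates over the next few hours and firefly luciferase follows. If interleukin-1β arrives too, NF-κB and MAP kinases switch on within minutes, and the cell spends the day in an inflammatory state with, as supposed, half the Wnt-driven signalling. Interleukin-1β alone at this dose does not usually kill human chondrocytes within a day, and lysis captures the accumulated enzyme directly.

Could that inflamed cell change its light output independently of the TCF/LEF sites? It could alter the basal reporter promoter or the promoter driving Renilla. General changes in transcription or cell number largely divide out, so erasing the difference would need a selective, roughly twofold rise in firefly relative to Renilla. With a minimal promoter contributing little of the Wnt-induced signal, I think that unlikely. Some viral Renilla promoters do respond to inflammation, but induction would deepen the apparent inhibition. The interleukin-only wells and raw Renilla counts would expose a large effect of either kind.

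I also wonder whether the signal has faded by 24 hours, since Wnt3a loses activity in serum-free medium and firefly luciferase turns over within hours. Both groups receive the same ligand for the same time, though, and 200 ng/ml should leave a measurable response. Fading would mainly reduce the induction in both.

I therefore expect Wnt3a alone to give a clearly higher firefly-to-Renilla ratio than the combined treatment, with about twice the induction above baseline. The total ratios will differ by somewhat less than twofold because they include basal activity. For illustration, if vehicle is 1 and Wnt3a gives 9, the combination should give about 5.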